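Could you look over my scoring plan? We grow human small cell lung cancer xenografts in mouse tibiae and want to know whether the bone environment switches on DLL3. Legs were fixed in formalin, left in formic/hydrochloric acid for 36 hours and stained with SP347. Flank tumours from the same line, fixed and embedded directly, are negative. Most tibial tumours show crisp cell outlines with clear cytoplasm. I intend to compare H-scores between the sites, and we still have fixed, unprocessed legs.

Hold that comparison, because only the tibial tumours went through acid. Prolonged formic/hydrochloric acid treatment can give DLL3-negative cells membranous SP347 staining, even after fixation. Your apparent induction could therefore come from processing.

First, score cytoplasm and membrane separately. Real expression is typically granular and cytoplasmic. Record every membranous-only tibial tumour as "indeterminate, possible decalcification artefact". It cannot count as negative either, since acid also weakens true signal.

Next, put replicate pieces of negative flank tumour, plus known low and higher expressers, through your 36-hour treatment. Keep matched pieces in neutral buffered formalin alone for 24 hours. The acid-treated negative matters most, as it will expose false staining. Evidence for the artefact is limited to cell lines, so this check is worth doing in your tissue.

Test formic acid/sodium formate, pH 2.2, alongside it. Accept that process if two readers find that negatives stay negative, low expressers remain visible, localisation holds and scores shift no more than replicates and readers vary. Then use it on the spare legs and compare sites.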